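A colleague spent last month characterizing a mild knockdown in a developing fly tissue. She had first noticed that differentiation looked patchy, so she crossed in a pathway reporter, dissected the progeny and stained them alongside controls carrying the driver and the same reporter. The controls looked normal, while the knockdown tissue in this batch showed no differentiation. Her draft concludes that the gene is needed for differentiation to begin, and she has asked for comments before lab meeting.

The conclusion is premature, because patchy differentiation became absent differentiation when the reporter was crossed in. Tissue weakened by a knockdown can fail under a disturbance that healthy tissue absorbs. Her controls would look normal either way.

She should raise four genotypes together, preferably as siblings: driver only, driver plus reporter, driver plus RNAi, and driver plus both. She should then use morphology and an antibody against differentiated cells to score how often differentiation starts and what fraction of the tissue it covers. If the RNAi does more damage alongside the reporter, that chromosome is a modifier. This comparison will not reveal whether its regulatory DNA, insertion site or background is responsible.

Most importantly, the draft's diagnosis must come from animals without the reporter. If differentiation begins there and then stalls, she has a progression defect. Pathway activity should be stained in that genotype as well, and the phenotype confirmed with a second RNAi and a rescue. Her existing images remain usable if the reporter makes no difference at a knockdown strength that leaves room for worsening.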